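When does a feeding method distort the verdict on a strain? Mosquitoes whose only drink is a dense bacterial suspension in sugar can die early even when the bacteria are weakened. Separate water prolongs their lives, perhaps by preventing dehydration or repeated reinfection.

A skin yeast can be misjudged too. On plain Tween 80 agar with tryptophan, a strain may make little pigment although it darkens readily on other media, possibly because those provide sulfur. Each method delivers the substance of interest while overlooking another need.

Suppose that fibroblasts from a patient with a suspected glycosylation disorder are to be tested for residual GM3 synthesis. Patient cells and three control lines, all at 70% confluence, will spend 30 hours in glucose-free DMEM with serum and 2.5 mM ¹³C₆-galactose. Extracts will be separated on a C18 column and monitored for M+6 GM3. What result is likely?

Once again, the test substance has displaced part of the normal diet. Galactose is the counterpart of the bacterial meal or tryptophan, and glucose is the neglected need. All four lines are likely to label weakly, and modest activity in the patient's cells could disappear below detection and be called absent.

Removing glucose might seem to help by sparing the tracer from dilution. The available evidence, though only qualitative, points the other way, even for low-glucose DMEM. Fibroblasts probably cannot maintain synthesis well on galactose.

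Label instead in regular medium containing 25 mM glucose and 2.5 mM tracer, without prior starvation, and take several matched harvests from 7 to 38 hours. Expect more than 70% of labeled GM3 in controls at M+12, since both hexoses acquire label. Compare patient and controls using M+6 plus M+12 per milligram of protein.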